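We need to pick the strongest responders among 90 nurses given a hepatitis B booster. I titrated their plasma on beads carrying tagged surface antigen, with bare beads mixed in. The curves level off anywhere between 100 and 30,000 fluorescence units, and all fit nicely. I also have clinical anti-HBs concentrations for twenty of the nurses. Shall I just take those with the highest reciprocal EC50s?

Use a score that retains curve height. Your plateaus span three hundredfold, and EC50 ignores that spread, so a weak responder with a low curve could outrank a strong one. Calculate log(antigen-bead signal / bare-bead signal) near 1/100, even where a curve is already flat. Also calculate the background-subtracted area under each curve across a fixed log-dilution range. Because performance may vary by platform, check both scores and EC50 against your twenty clinical values with plots and Spearman correlations. Select nurses using whichever agrees best, and treat it as a ranking only.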